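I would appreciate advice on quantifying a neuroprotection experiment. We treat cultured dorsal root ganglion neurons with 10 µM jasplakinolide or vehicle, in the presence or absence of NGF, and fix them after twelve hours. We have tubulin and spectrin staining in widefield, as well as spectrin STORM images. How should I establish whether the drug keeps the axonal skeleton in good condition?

Measure coverage and periodicity separately. Withdrawal disorders spectrin without removing it, whereas this dose preserves order in most regions but can leave bare stretches, so scoring only stained regions exaggerates protection.

Choose axons by tubulin alone, and work distally, because healthy proximal axons appear poorly periodic. Report the fraction of tubulin centerline length covered by spectrin alongside the STORM autocorrelation amplitude, which is the 190 nm peak minus the 95 nm trough. Evidence for the gaps is limited, so check their extent in your cultures given both drug and NGF.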